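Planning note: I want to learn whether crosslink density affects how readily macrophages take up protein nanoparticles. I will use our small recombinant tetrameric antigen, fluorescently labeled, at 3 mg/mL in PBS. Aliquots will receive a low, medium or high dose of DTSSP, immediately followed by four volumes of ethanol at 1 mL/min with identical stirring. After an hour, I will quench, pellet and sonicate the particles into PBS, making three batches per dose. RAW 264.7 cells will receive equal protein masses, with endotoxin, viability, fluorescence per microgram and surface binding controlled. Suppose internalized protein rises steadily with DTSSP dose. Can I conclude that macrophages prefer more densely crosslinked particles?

The experiment varies DTSSP dose, while the conclusion concerns crosslink density, so the inference requires that dose change nothing else that governs uptake. Several alternatives are already covered. Fluorescence per microgram accounts for differences in brightness, the surface-binding control separates attached from internalized material, and the endotoxin and viability controls address activation and toxicity. Three batches per dose guard against a chance preparation.

The order of assembly is more troublesome. DTSSP is added before the ethanol, so it reacts while the particles are forming. It can link tetramers and modifies lysines, removing positive charges and changing the protein's solubility. Both effects can alter nucleation, growth and aggregation. Identical stirring and ethanol flow standardize the mixing but cannot hold particle size constant when the chemistry differs. Dose can also determine how well the pellet redisperses and whether lightly crosslinked particles partly dissolve on returning to PBS.

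These differences matter because macrophage uptake depends strongly on size. At equal density, a particle of twice the diameter carries eight times the protein, so more internalized mass need not even mean more uptake events. Larger particles and aggregates also settle onto adherent cells faster, while protein released from fragile particles is generally taken up less efficiently. Equal administered mass corrects none of this. A steady, reproducible rise with dose could therefore occur in cells wholly indifferent to crosslink density, and none of the listed controls would expose it.

The comparison needs particles formed before the crosslinking is varied. Each batch should be desolvated once, then split among the DTSSP doses. Size distribution and zeta potential should then be compared after resuspension, with size followed in culture medium over the uptake period, since later crosslinking can still alter charge and stability.

As planned, the result would show only that higher-dose preparations deliver more protein. The risk that particle size or integrity explains the trend is too high to conclude that macrophages prefer denser crosslinking.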